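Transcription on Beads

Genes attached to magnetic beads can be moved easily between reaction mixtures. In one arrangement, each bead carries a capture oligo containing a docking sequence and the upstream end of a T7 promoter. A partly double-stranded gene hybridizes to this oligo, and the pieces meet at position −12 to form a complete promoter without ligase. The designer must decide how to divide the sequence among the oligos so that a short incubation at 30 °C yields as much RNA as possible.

Make the capture oligo part of the template strand. The gene's own template strand should end at −12, while its non-template strand runs unbroken through the docking arm, promoter and transcribed region.

Preserving the strand that polymerase reads seems safer, but it puts the break in the worse place. A template nick here permits nearly normal transcription, whereas a non-template nick costs roughly half the rate. That estimate is indirect and may shift on a surface, so check early RNA production from both arrangements against an intact promoter at equal bead loading.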